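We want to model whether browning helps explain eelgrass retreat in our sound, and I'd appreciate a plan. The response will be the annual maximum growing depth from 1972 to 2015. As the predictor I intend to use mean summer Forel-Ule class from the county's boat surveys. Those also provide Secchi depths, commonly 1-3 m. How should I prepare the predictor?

Check the colour series before averaging it, or your model could link eelgrass retreat to a change in observing practice. Limited coastal evidence shows that classes 12-21 can be absent for years despite turbidity. Either sparse use of the Ule colour set or greener water might explain that.

Remove off-scale values, then list annually how many samples had Secchi depths of 2 m or less and how many of those reached 12. If turbid samples abound but high classes only become consistent later, ask the county which sets were used. Without a documented answer, use Secchi depth as the predictor.

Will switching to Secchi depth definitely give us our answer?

No. It avoids the colour sets, but it measures clarity and cannot establish browning. Check its resolution too, because whole-metre readings can conceal change at 1-2 m.

If you find an unexplained gap, model eelgrass against clarity. Should you also need colour, present that model with and without all the suspect years, and leave the role of browning across the boundary unresolved.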